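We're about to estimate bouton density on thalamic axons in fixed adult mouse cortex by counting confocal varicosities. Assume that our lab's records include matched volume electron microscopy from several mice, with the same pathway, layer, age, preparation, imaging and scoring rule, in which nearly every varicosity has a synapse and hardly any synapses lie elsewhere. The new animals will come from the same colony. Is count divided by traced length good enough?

Hastily applying a correction from another pathway would distort a count that is already a good estimate. Your simple division is right.

Varicosity counts mislead when an appreciable share of swellings lack synapses, or when many synapses occupy the shafts between them. Different labs find different amounts of this, which is why the evidence should come from your own pathway and method.

Yours does. Your electron microscopy covers the same axons under the same conditions and scoring rule, and it addresses both errors in several animals. In the general expression p × N / (s × L), p is how often a varicosity is synaptic and s is how often a presynaptic site is picked up optically. With both close to 1, the expression reduces to your count N over your length L.

No further calibration is needed. Score the new stacks by your established rule, calculate N / L for each mouse, and summarize across animals. Report the result as estimated bouton density, citing your existing validation in the methods.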